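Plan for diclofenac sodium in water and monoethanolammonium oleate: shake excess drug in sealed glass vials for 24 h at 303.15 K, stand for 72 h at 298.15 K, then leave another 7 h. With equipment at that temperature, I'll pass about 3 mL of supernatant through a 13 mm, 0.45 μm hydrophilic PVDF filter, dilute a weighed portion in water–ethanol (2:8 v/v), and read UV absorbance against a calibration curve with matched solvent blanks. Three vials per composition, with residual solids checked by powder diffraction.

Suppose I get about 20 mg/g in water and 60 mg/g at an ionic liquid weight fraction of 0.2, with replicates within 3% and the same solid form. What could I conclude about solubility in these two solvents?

Let's start with how much drug meets the filter, since adsorption would make the readings low. Our 3 mL carries roughly 60 mg in water and 180 mg in the mixture. A 13 mm membrane has about 1 cm² of face area, and hydrophilic PVDF might bind roughly tens of micrograms. Even allowing a generous 0.2 mg, we lose only about 0.3% from the weaker solution. A 3% error needs nearly 2 mg, and creating the threefold difference needs 120 mg. The membrane saturates long before it matters.

Next we can ask whether cooling leaves the solutions supersaturated. We drop only 5 K, then allow 79 hours with excess crystals available for growth. Standing is slower than shaking, especially in a viscous mixture, so a small residual excess is possible, but a threefold one is implausible. Diclofenac sodium can form a hydrate or exchange its counterion, but matching diffraction patterns indicate that we are comparing against the same solid, which we should name in the report.

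Could oleate supply the extra absorbance? Bringing 60 mg/g down to roughly 20 μg/g takes a 3,000-fold dilution, leaving about 60 μg/g of ionic liquid. It absorbs weakly near diclofenac's 276 nm band, and our matched blank subtracts that. The increase also makes chemical sense: we have roughly 0.13 mmol/g of extra drug against 0.55 mmol/g of oleate, or one drug per four oleates. That is reasonable for mixed micelles, which pass the filter and properly count towards total solubility.

We can conclude that solubility at 298.15 K is about 20 mg per gram of solution in water and 60 mg/g at an ionic liquid weight fraction of 0.2, a real, roughly threefold increase for that solid form. Micellar solubilisation probably contributes, although these measurements do not separate it from ion pairing or pH effects.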